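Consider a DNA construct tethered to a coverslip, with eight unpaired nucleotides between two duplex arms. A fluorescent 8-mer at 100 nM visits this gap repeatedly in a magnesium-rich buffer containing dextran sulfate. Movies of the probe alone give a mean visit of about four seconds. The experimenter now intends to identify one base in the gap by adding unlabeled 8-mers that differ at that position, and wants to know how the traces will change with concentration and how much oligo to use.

Expect visits to become shorter as well as rarer. A model in which the competitor only fills empty gaps holds dwell time at four seconds, yet 100–600 nM of complementary oligo can shorten it markedly, even without a designed toehold. Invasion at frayed ends is a possible but unproven cause, since blocking of unresolved rebinding would look similar.

1. Titrate the matched competitor at 0, 100, 200, 300 and 600 nM. Run a separate series with a single-mismatch competitor, which should suppress binding much less.

2. Fit the dwell distribution at every concentration. This is the essential step. Two exponentials are often needed, giving the mean τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the component populations.

3. Plot 1/τ against competitor concentration C and try 1/τ = 1/τ₀ + kC, where τ₀ is the probe-only dwell. Fit k yourself, because toehold-free rates from long duplexes may be far too slow.

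4. Measure event frequency separately. Blocking lowers it, but so does missing brief visits, so repeat with shorter exposures. Finish without competitor to test for site loss.

5. Compare competitors by localizations per molecule. These reflect frequency multiplied by dwell time, so their decline cannot be assigned to blocking alone.

6. Choose the concentration that best separates matched from mismatched competitor, starting near a threefold excess, here 300 nM. Test all four competitors and call the base complementary to the one giving the fewest localizations. Exclude poorly sampled molecules and validate on known targets.

The evidence is clearest for one short gap in crowded, high-magnesium buffer, and results from other laboratories are mixed. No universal rate or curve shape is established. Repeat the titration for your own buffer and target, and use pure blocking if the measured dwells stay flat.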